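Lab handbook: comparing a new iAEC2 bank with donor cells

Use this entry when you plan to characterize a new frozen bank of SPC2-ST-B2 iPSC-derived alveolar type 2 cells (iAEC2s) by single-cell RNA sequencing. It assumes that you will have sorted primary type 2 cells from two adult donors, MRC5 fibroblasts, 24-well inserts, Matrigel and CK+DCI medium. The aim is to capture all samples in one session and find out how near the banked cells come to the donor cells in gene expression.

1. Assign MRC5 cells to the primary cultures only. This choice matters more than any below. Identical wells look like good control, but in CK+DCI, five MRC5 cells per iAEC2 are enough to depress SFTPC and NKX2-1 within a week and produce a subset high in KRT17, KRT8 and CLDN4. Primary cells mostly remain SFTPC-positive. Shared feeders could therefore make a good bank look poor.

2. Reserve uncultured type 2 cells from both donors. Cultured primary cells have lower maturation and immune transcripts, so you need both references.

3. At 21 days before capture, combine 5,000 primary cells with 50,000 MRC5 cells per insert in Matrigel, and feed with CK+DCI. Leave them unpassaged, as they need the head start.

4. At seven days before capture, plate recovered iAEC2s alone in CK+DCI. Use either droplets at 400 cells/µL, which is 20,000 cells per 50 µL droplet, or 10,000 cells per insert in 100 µL of 1:1 Matrigel and medium. The insert itself does not cause the SFTPC loss. Avoid starting early, because KRT17 and KRT8 rise over a fortnight even without fibroblasts.

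5. On capture day, sort live cells from every sample, and take EPCAM-positive cells from cocultures to exclude feeders. Never gate on the SFTPC reporter, which would remove the evidence of drift.

6. Correlate the iAEC2s with each reference. High correlation with more proliferation and less maturity is normal. Record the differences in feeders and culture duration, since cell origin does not account for everything you will see.

7. If a project requires matched coculture with other fibroblasts, test them first, because the effect is established only for this line with MRC5 in CK+DCI. Split one iAEC2 suspension onto inserts with and without them, and measure SFTPC and KRT17 by qPCR in EPCAM-sorted cells on day seven. Match conditions only if both populations keep their identity. Otherwise, characterize the bank feeder-free.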